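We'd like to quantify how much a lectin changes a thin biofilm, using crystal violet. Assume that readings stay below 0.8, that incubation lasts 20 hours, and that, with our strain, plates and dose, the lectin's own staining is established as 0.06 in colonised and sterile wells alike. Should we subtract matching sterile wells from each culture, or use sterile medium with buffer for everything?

Detector saturation often troubles this assay, but readings below 0.8 are comfortable for an ordinary plate reader.

What needs thought is the transfer of a cell-free reading to a well full of cells. That fails when the cells change the background. With crystal violet, protein can stain sterile wells more than cultures, probably through a coating on the plastic that bacteria limit, and the oversized blank then mimics inhibition.

This requires the protein's contribution to differ between the two kinds of well, and yours is 0.06 in both. Subtracting it removes just what the lectin's staining added, whereas a single buffer blank would leave treated cultures 0.06 too high.

Use your first option. Take sterile lectin wells from lectin cultures and sterile buffer wells from buffer cultures, then compare the corrected values across independent experiments.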